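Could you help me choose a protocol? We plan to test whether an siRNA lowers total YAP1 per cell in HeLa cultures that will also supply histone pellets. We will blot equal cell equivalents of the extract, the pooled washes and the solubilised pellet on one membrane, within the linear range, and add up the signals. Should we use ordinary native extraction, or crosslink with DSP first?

Separating a sample can shift weakly held proteins out of the fraction where they began. YAP1 can leave chromatin this way while histones stay, making its binding look too low. Labs see different amounts of loss, for unknown reasons, so anyone assigning it a location should check against immunofluorescence. DSP is for cases where visibly nuclear YAP1 blots as soluble, or where binding must withstand harsh washes.

Your answer, however, is a sum over everything, washes included. Any YAP1 that slips off the pellet is counted in another lane, so even severe washout leaves the total unchanged. Use native extraction, add the three signals as planned, and compare the totals between your siRNA and control cultures.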